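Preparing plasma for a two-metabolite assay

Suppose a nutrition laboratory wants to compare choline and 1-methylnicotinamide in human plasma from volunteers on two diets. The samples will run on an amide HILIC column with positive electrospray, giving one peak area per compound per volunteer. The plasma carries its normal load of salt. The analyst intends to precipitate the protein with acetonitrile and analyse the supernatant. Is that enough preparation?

It is. For most polar plasma metabolites, precipitation leaves sodium that suppresses ionization, and cation-exchange cleanup improves their signals. That cleanup shrinks the sodium cluster peak more than tenfold, even while most amino acids eluting after sodium gain [M+2Na−H]⁺ area.

Here, however, the targets are choline and 1-methylnicotinamide, and the cleanup removes both almost entirely. Relieving suppression cannot help a compound that never reaches the vial. Follow the original plan: add 300 µL of cold acetonitrile to 100 µL of plasma, centrifuge, and analyse the supernatant without desalting.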